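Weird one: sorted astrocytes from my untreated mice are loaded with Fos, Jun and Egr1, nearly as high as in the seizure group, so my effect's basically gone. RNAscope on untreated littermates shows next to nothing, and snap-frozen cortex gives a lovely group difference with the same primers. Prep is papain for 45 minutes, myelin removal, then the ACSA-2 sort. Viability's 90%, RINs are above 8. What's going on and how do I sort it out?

Your dissociation is almost certainly inducing these genes. Live astrocytes switch on Fos, Jun and Egr1 within minutes in warm papain, regardless of viability or RIN, and your RNAscope and frozen cortex show that the baseline in vivo is low.

1. Block transcription from the start. Use actinomycin D at 5 µg/mL plus triptolide at 10 µM in the dissection and digestion solutions, and in the perfusate if you perfuse. Protect them from light, keep everything after digestion cold, and sort into lysis buffer.

2. Confirm with two or three untreated mice. Snap-freeze a piece of cortex, then digest the remainder with and without inhibitors, omitting them from any perfusate for this test. Lower signal with inhibitors confirms the cause. Include a seizure mouse to check that the difference returns.

3. If background persists, try Bacillus licheniformis cold-active protease at about 6°C, rechecking yield and ACSA-2 staining.

4. As a fallback, sort SOX9-positive, NeuN-negative nuclei from frozen cortex, accepting less RNA. Astrocyte RiboTag is better if you need cytoplasmic transcripts and have the mice.

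Don't subtract the background from your existing samples, because induction may have plateaued in both groups. If you only need these three genes, RNAscope with Aldh1l1 in both groups could answer the question without sorting.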